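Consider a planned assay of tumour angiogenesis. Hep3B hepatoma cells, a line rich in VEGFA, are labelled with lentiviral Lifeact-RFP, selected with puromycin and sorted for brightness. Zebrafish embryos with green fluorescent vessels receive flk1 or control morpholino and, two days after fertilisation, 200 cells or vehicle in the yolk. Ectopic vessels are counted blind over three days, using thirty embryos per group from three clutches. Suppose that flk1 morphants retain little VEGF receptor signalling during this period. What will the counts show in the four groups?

Sorting for bright Lifeact-RFP enriches for cells with high levels of an actin-binding probe, which could alter their behaviour and perhaps their VEGFA output. To change this comparison, however, labelling would have to remove most of the angiogenic activity of a VEGFA-rich line, and there is little reason for an actin label to do that. The same labelled population also goes into both morpholino groups, so a modest shift would affect the size of the response without changing the pattern.

Control morphants given Hep3B cells will have the most ectopic vessels, with sprouts growing from the subintestinal plexus towards the graft and accumulating over the three days. Control morphants given vehicle will have few or none. The flk1 morphants given cells will have far fewer than grafted controls, close to background, because their endothelium can barely respond to VEGFA. Those given vehicle will have essentially none, and both flk1 groups will also show stunted normal vessels. The counts will indicate that Hep3B-induced angiogenesis depends on host VEGF receptor signalling.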